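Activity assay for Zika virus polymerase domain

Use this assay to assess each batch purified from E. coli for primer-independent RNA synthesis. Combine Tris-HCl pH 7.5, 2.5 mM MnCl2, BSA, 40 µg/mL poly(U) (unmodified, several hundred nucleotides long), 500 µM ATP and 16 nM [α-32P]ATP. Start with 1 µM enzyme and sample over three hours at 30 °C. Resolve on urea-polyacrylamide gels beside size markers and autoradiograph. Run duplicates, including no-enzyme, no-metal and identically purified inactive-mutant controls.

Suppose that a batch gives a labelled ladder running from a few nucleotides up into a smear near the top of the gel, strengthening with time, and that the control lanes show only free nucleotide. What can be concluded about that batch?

The first alternative to consider is that the enzyme labels the template without copying it. Your poly(U) is unmodified, so its 3′ end is available, and manganese encourages terminal nucleotide addition by viral polymerases. However, those products would start at the template's length of several hundred nucleotides. They could contribute to the upper smear, but they wouldn't give a ladder starting at a few nucleotides. To explain that, you would need extensive fragmentation of the RNA plus efficient tailing of the pieces. Manganese at pH 7.5 and 30 °C causes only slow cleavage, which mostly leaves phosphate-bearing ends that can't be extended. Short abortive products together with longer chains are just what primer-independent initiation should give.

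The other candidate is an E. coli enzyme carried through purification, such as poly(A) polymerase, or an activity brought in with the BSA. Either should also produce label in the identically purified inactive-mutant lane, which is blank. The blank no-enzyme and no-metal lanes likewise argue against tracer impurities or labelled ATP simply sticking to RNA or protein. The tracer is only about one ATP in 30,000, so it won't disturb the reaction, and its alpha phosphate is retained in the RNA backbone.

You can conclude that the batch is active and supports metal-dependent, primer-independent RNA synthesis on poly(U), attributable to the Zika polymerase's own active site. It passes this assay. Just don't read the top of the smear as an exact measure of processivity, since some tailing or slippage may contribute and longer chains carry more label per molecule.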